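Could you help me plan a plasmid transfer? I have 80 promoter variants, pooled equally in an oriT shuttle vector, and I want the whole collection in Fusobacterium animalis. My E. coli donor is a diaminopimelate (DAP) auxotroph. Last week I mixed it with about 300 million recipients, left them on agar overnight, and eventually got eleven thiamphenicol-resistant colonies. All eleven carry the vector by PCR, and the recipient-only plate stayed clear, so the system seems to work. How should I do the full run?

Each colony descends from a rare recipient that acquired and kept a plasmid. In untreated F. animalis, that happens at 10^-8 to 10^-7 per cell, so eleven is normal. For 95% confidence of recovering everything, you need k × ln(20k) independent events, or about 590 when k is 80. That means 6 to 60 billion untreated recipients, and more to cover siblings and pooling errors.

Alongside scaling up, pretreat with ethanol, which may cut that requirement to about a quarter. The 42°C shock used for other bacteria may gain you nothing.

1. Start the donor about 9 hours ahead. Give the recipient about 6 hours of anaerobic growth in tryptic soy broth containing hemin (5 µg/mL) and menadione (1 µg/mL).
2. Spin each culture for 5 minutes at 3,500 × g and rinse with medium lacking antibiotics.
3. **Hold just the recipient in 12% (vol/vol) ethanol for 15 minutes, then wash it**, so that your donor is spared the exposure.
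4. Bring the partners together in 1 mL of the supplemented broth and spin for 5 minutes at 1,500 × g.
5. Spot the cells on Columbia agar containing hemin, menadione and 300 µM DAP. Incubate anaerobically for 18 to 20 hours at 37°C.
6. Transfer to DAP-free plates with 5 µg/mL thiamphenicol, keep them anaerobic, and genotype the colonies to account for every variant.

Please rehearse this first, because the benefit is not established across strains and a different heat regimen could suit yours. Divide several independent cultures into ethanol, heat and untreated portions, counting live recipients on both sides of the treatment. Look for more colonies per mating as well as a higher frequency, which cell death alone can inflate. Shorten or weaken the exposure if survival is low, and use whichever donor proportion gives the most transconjugants.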